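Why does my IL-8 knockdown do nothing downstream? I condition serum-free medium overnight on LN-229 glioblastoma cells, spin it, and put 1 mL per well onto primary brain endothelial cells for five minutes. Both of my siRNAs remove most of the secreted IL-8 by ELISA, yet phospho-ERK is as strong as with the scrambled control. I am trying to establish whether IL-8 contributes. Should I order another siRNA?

Dilute the medium first. At full strength, surviving IL-8 plus other secreted factors probably max out ERK, which another siRNA is unlikely to fix. Try scrambled-control medium neat, then at 1:5, 1:20, 1:50 and 1:100, continuing until the signal drops. Lock in a dilution giving a strong but slightly submaximal band, and use it for every medium in fresh replicates. Your first guess should be 1:20, meaning 50 µL plus 950 µL serum-free medium. A partial decrease would support a contribution at that dose. Report your neat result too.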